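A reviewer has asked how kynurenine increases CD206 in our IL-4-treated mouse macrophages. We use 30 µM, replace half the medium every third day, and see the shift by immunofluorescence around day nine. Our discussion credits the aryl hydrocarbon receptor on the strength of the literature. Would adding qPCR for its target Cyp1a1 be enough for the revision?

Cyp1a1 could rise without explaining CD206. Your cells have had nine days to generate quinolinate, which probably carries the effect, with NMDA receptor signaling through Foxo1 and PPARγ as the working model.

Send the reviewer six conditions: vehicle, kynurenine and quinolinate, both metabolites at 30 µM, then the same three plus UPF648 to inhibit kynurenine 3-monooxygenase. Include measurements showing whether the drug lowered endogenous quinolinate. Losing the kynurenine response while keeping the quinolinate response means your discussion needs rewriting. Keeping both despite effective inhibition suggests direct action or a different metabolite.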